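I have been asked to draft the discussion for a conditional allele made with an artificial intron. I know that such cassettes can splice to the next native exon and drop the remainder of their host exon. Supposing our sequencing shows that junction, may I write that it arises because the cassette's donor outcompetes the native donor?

I can offer that only as a candidate. Weak recognition of the exon's downstream piece would yield the same junction, and very long adjacent introns might matter too.

The event itself I can state firmly: affected alleles lose that piece from a minority of transcripts before Cre and almost all afterwards. Since laboratories report differing outcomes, I'll establish our own extent by qPCR across the piece's junction with the next exon, against wild type, before and after Cre. A distant assay would understate it. I'll report the splice as fact and donor competition as one possibility.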